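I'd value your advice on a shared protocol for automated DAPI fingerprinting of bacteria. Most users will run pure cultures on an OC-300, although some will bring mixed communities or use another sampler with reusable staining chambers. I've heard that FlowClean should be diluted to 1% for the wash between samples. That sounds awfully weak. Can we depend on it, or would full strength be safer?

Full strength is the riskier choice. On the OC-300, both it and 10% leave live Kocuria rhizophila with a slightly altered fingerprint, and two water rinses don't prevent that. With some species, full strength also clears no more cells than water. You can depend on 1% to avoid that alteration while cleaning about as well as 10%.

Have users combine one part FlowClean with 99 parts ultrapure water, flush all ports, chambers and syringes after each measurement, and rinse twice with ultrapure water. Tell them to expect about 1–4% carryover even so. A population at a few percent of its level in the previous sample may be nothing more than that.

My confidence comes from pure cultures on that setup, so ask anyone bringing a new species, a community or another sampler to verify it. They should split a culture, record a background water blank, and alternate a few samples and blanks using water, 1% and their usual wash. Carryover is the background-corrected blank concentration divided by the preceding sample's concentration.

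Write 1% in as the OC-300 default, and approve it for the others when it matches their water-only fingerprints and cleans about as well as their best wash.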